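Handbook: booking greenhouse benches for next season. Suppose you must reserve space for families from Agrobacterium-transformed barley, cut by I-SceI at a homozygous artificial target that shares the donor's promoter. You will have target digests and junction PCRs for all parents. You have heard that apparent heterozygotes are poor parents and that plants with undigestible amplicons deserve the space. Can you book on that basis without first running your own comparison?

Yes, in this system you can.

1. Book benches first for digestion-resistant plants with a junction. Heritable targeting concentrates in the resistant tenth or so of transformants.
2. Put half-cut plants last. Most fail despite correct junctions, which can come from recombined donor elsewhere or go uninherited.
3. Consider resistant plants with oversized junctions if an imperfect join will do, since these can be targeted.
4. Allow room to verify inheritance and both ends in progeny, because some resistant plants fail and some events are rearranged.

Submit the booking in that order of priority.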